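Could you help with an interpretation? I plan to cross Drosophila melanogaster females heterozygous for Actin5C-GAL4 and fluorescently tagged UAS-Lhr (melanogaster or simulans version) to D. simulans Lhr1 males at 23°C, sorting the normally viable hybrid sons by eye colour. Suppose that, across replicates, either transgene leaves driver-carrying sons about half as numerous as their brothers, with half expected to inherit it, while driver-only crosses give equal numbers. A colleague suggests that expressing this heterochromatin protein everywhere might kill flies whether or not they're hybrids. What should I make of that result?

If only half the driver-carrying sons inherit UAS-Lhr, halving that class implies that nearly all expressing sons die. The driver-only crosses clear GAL4 and its chromosome. Could LHR be that lethal in any fly? Your mothers carry both constructs, so they already express it ubiquitously in pure melanogaster, yet they live and breed. Your colleague's explanation would therefore need a toxicity confined to males, which is unlikely and would be obvious among those mothers' brothers when you collect them. Restoring the known lethality that Lhr1 suppresses is much simpler.

I would read this as hybrid-specific killing, which both the melanogaster and simulans proteins can cause at this expression level.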